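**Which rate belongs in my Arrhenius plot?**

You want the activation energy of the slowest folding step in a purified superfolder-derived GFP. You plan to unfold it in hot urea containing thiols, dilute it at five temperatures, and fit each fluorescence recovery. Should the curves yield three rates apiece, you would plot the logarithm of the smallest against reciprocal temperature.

These curves rise as molecules become both folded and chemically able to fluoresce. For this GFP after hot urea and thiols, around 10–20% of the rise keeps pace with chromophore maturation. Plotting that rate would probably give you the barrier to oxidation.

**Remedy.** Denature a parallel 5 µM aliquot with 5 mM dithionite, which reduces the chromophore. At each temperature, dilute both samples 100-fold into aerated buffer and record to a plateau. Fit the reduced sample to F = A[1 − exp(−kt)] to obtain the oxidation rate. Compare this with the slowest freely fitted rate of its partner. Report a distinct matching phase as probable maturation and plot the next faster rate. With no match, check aggregation and drift, then use the slowest.

*"Can I really trust that at every temperature? What if the rates run together?"*

The comparison works at 25 °C, although agreement does not prove a mechanism. The phases need not stay separate at other temperatures. Wherever oxidation overlaps folding, leave that phase unassigned and build the plot from the temperatures where you can resolve it.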